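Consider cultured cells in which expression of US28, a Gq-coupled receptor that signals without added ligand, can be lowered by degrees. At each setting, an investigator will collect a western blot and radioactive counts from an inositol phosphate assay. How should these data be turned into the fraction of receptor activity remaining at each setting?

Start with what produces the counts. Cells incorporate tritiated myo-inositol into their lipids, and phospholipase C releases labeled inositol phosphates. These accumulate during three hours in 20 mM lithium chloride. Because wells take up different amounts of label, define the reading as

R = inositol phosphate counts / total incorporated label.

Cells also make inositol phosphates without US28. At receptor protein level p, therefore,

R(p) = B + S(p),

where B is background and S is the receptor's contribution.

Estimating activity from the blot assumes that S is proportional to p. For US28, that assumption fails. In inducible HEK cells, about half the raw signal remains after over 90% of the protein is removed, a rough guide based on one clone. In infected glioblastoma cells, most of the signal persists when a replication block makes the band undetectable. Why so little protein signals so strongly is unknown, so S has to be measured.

That requires B. Fully repressed cells give B plus whatever their remaining receptor contributes, and subtracting them would erase that contribution by definition. Only in receptor-null cells is S certain to be zero, so B = R(null).

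Run full-expression, reduced-expression and null cells side by side under matched treatment. Confirm that R(full) exceeds R(null), since otherwise there is no signal to apportion. Then

fraction remaining = [R(reduced) − R(null)] / [R(full) − R(null)].

Blot the same conditions at several exposures to capture both strong and faint bands, and plot this fraction against protein. The curve replaces the proportional estimate, which can be too low by about fivefold or more.

If the reduced cells match the null, the reduction suffices for this readout. If they lie well above it, count them as active. Use the curve to choose graded activity, and use a knockout for zero.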